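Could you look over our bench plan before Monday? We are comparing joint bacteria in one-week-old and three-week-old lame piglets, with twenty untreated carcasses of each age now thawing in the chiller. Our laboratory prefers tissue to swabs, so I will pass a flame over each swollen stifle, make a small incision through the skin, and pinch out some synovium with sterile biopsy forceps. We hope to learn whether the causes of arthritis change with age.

Your forceps cross the same thawed skin that a swab would, and brief heat leaves surface bacteria alive. Clean each site, apply 70% alcohol and let it dry. Clear away flammables, flame for 2–4 seconds, and use fresh sterile instruments, avoiding the cut edges.

Some contaminants will still get through, so biopsy a normal-looking opposite joint first. Within each age group, be cautious about organisms equally common in these controls. The benefit has not been established for biopsies, so track the fraction of cultures with mixed growth from Monday onward.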